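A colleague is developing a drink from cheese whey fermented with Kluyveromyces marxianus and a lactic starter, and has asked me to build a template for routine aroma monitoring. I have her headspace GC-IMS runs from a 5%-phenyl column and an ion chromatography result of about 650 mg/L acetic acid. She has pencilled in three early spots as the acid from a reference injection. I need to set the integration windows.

This yeast readily makes ethyl acetate, and the starter may supply diacetyl. Together they can pass for three acid spots, while the acid itself may stay invisible even near 700 mg/L. Experience differs among labs and may not transfer to whey, so I will check before fixing any windows.

I will map all three compounds and ethanol singly. My key control is yeast-free fermented whey brought to at least 650 mg/L acid at her drink's pH. If the spots are missing there, I will take acid values from ion chromatography and tentatively rename only spots matching my aroma standards, recording any overlap. GC-MS that includes m/z 43 and 45 would provide a second opinion.

If diacetyl shares an acid window, I can move to a polar column or, if the drift tube permits, run both compounds together from 60 to 140 °C. About 120 °C may work, but I want the coolest clean separation to limit noise. The template gets saved once fresh standards and ethanol-rich whey confirm separation, with ethyl acetate checked individually.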